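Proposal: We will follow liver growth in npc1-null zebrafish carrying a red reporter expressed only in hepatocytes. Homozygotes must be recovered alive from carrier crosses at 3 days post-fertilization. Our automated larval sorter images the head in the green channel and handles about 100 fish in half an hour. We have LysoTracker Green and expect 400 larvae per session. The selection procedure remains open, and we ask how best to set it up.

Review: Bleed-through from the reporter is the obvious concern, but it is confined to the liver and you will be imaging the head.

Think instead about asking a fixed threshold to divide objects that all absorb the stain. If their main difference is how quickly it leaves, the right answer depends on the clock. Those measured early overlap, however precise the detector, while those measured later separate.

With LysoTracker Red, npc1 mutants of this age begin only marginally brighter than siblings. They become recognisable because their olfactory placodes stay lit through about two hours of washout, probably a consequence of lysosomal enlargement. If the green dye behaves likewise, feeding the sorter directly after staining would admit siblings early in the run and dilute any liver phenotype. It is a different molecule, though, and may clear at another rate or fail to discriminate.

Build the procedure around retention, and validate it first. As a manual reference, use 1 µM LysoTracker Red for an hour, three rinses, and two dark hours in dye-free egg water at 28.5°C, keeping larvae with bright placodes. Stain other larvae green, image them after one, two and three hours of washout, and genotype both accepted and rejected fish. If an interval gives good purity and recovery, set the gate above faded wild types, and stain four batches of 100 half an hour apart so that each reaches the sorter after that wait.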